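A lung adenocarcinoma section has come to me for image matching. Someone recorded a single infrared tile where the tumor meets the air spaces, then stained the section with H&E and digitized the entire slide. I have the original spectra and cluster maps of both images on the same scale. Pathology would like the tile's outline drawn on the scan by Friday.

I need tissue on glass to cost something. Plain mutual information (MI) credits that pairing even with a background class, so emptier windows can outrank the correct one.

I'll flag background through low raw absorbance and near-white stain color, keep it in the label table, and maximize restricted mutual information: MI + m·log₂(0.75) + b·log₂(1 + 0.25m/b), with MI in bits. Here m is the fraction flagged in exactly one image and b the fraction flagged in both; the last term vanishes at b = 0. Tissue clusters still pair freely. The winner should show small m and aligned alveolar walls.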